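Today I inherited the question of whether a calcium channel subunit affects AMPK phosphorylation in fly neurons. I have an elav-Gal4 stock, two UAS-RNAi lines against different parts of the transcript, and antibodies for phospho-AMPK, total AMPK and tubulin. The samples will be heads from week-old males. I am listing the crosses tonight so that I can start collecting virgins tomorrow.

Ordinarily I would use driver-only and undriven controls and trust agreement between the two lines, but all those checks can pass on an artifact. Even a targetless hairpin driven in neurons can leave head phospho-AMPK about two to three times higher.

So I am adding elav-Gal4 crosses to matched GFP and luciferase hairpins, reared and blotted with everything else. Dividing their normalized signal by driver-only will check this thinly documented effect in my stocks. Dividing knockdown by non-targeting signal will estimate the subunit's contribution, and that ratio gets the test and confidence interval.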